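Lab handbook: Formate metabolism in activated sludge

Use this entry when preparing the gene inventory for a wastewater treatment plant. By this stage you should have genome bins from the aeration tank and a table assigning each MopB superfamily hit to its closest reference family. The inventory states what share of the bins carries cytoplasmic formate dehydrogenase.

1. Treat all formate dehydrogenase assignments as provisional. NuoG (Nqo3) of complex I shares the fold and iron-sulfur domains but lacks the cofactor. Listing it as a reference does not prevent misassignment.
2. Search the nucleotide contigs and translate whole genes, keeping selenocysteine, because annotators often read its codon as a stop.
3. Align every candidate with characterized enzymes and NuoG. Never exempt high scorers, since scores hardly register a lost ligand.
4. Find the metal-binding position from a solved enzyme structure so that iron-sulfur cysteines cannot mislead you. This position decides the call: accept cysteine or selenocysteine, reject clear absences, and leave fragments or doubtful alignments unresolved.
5. Consult a tree and the flanking genes to catch mistakes. Complex I neighbors point to NuoG, while formate dehydrogenase partners support the enzyme.
6. Divide bins with an accepted sequence by all bins surveyed. Record this with and without unresolved candidates, plus the fraction of hits rejected, which must be measured for each dataset.
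7. Describe the result as genetic potential, because the ligand does not prove substrate, activity or direction.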